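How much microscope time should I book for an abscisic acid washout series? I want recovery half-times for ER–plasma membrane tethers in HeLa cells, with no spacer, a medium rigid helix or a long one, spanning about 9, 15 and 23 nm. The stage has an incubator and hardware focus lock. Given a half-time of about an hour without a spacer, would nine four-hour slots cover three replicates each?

Best answer: Drift is the common worry in long recordings, but your focus lock takes care of it. The weaker point is borrowing one connector's timetable for longer ones. An assembly of many bonds has its own lifetime, which can shift with connector length, probably because the number engaged shifts too. Your slots could end while the longer tethers are still letting go, leaving you unable to distinguish slow decay from a high plateau, however many replicates you collect.

The spacer-free construct is your quickest to recover, although effective concentration would suggest it is the slowest. Longer rigid spacers give contacts that form earlier, grow bigger, clear more slowly and flatten out further from baseline. Book one open-ended session with the 23 nm construct first, at the expression and dose you will use throughout. Fit contact area with the plateau free, and continue until that estimate stops moving. Use that duration to size the nine slots.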